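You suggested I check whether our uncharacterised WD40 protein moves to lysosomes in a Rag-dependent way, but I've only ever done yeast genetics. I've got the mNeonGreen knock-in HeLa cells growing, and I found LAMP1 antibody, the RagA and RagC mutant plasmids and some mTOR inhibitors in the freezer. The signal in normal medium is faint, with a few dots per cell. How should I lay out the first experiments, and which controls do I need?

Start by comparing fed, starved and refed cells, then use the Rag mutants to override any response. Amino acids switch the Rags (your Gtr1 and Gtr2). mTOR inhibitors cannot substitute for starvation, because they can trap mTORC1 on lysosomes whereas starvation releases it.

1. Check that the dots are real. Image knock-in and untagged parental HeLa live by confocal, in phenol-red-free medium with identical settings, because lysosomes autofluoresce in green. Real signal should also disappear after siRNA against your gene.

2. Test for movement. Grow cells on coverslips to about 60% confluence. Compare fresh complete medium, two rinses followed by an hour in amino-acid-free medium with 10% dialysed serum, and starvation followed by 15 minutes of refeeding. EBSS works for a first look, but also removes growth factors. Add fed samples with DMSO or 250 nM Torin1 for an hour. Trapped mTORC1 may exclude some Rag partners, so losing dots with Torin1 while gaining them with starvation would still fit Rag dependence.

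3. Fix in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% saponin and stain LAMP1 in far red, keeping saponin in the antibody solutions. Stain spare coverslips for mTOR, which should leave lysosomes on starvation, return on refeeding and stay punctate with Torin1. If your signal is too faint, use an anti-mNeonGreen antibody, as anti-GFP won't recognise it.

4. Sequence the plasmids and transfect them in pairs. RagA Q66L with RagC S75N is active, and RagA T21N with RagC Q120L is inactive. Include empty vector and ideally wild-type Rags, then compare fed and starved cells after 24 hours, identifying transfected cells by the tag. If starvation recruits your protein through the Rags, the active pair should block this and the inactive pair may drive it in fed cells. Expect the reverse if it behaves like mTOR. If neither pair recruits it, try the mutants singly.

5. Count dots per cell at one threshold, including cells with none, and measure green intensity within a LAMP1 mask relative to cytoplasm, in about 30 cells per condition across three independent experiments.

Confirm any effect by depleting RagA and RagB together, since they are redundant. If nothing moves although mTOR does, try a live time course out to four hours before calling it negative.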